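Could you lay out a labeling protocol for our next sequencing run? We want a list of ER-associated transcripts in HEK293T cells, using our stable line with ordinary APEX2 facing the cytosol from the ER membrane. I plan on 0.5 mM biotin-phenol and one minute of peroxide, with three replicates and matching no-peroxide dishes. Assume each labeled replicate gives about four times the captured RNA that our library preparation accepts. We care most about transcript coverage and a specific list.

Your planned conditions are right for this job. The 0.5 mM dose becomes a problem when an experiment needs more captured RNA than it delivers, and that is when 5 mM biotin-aniline with a 10-second pulse is worth adopting. You will already have four times what a library can take. The higher dose buys RNA quantity, and it does not improve ER sequencing coverage or specificity over ordinary APEX2 with 0.5 mM biotin-phenol.

Here is the plan.

1. Grow the three replicates and their matching controls to roughly 90% confluence.
2. Incubate every dish in medium containing 0.5 mM biotin-phenol for 30 minutes at 37°C.
3. Add hydrogen peroxide to 1 mM for one minute, leaving it out of the controls.
4. Remove the medium and quench three times with 10 mM sodium ascorbate, 10 mM sodium azide and 5 mM Trolox.
5. Extract with TRIzol straight away. Digest with DNase I for 30 minutes at 37°C, and purify the RNA. Set aside the usual input portion.
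6. Bind the rest to blocked streptavidin beads for 40–50 minutes, allowing 10 µL of beads for each 50 µg of RNA.
7. Wash with 1 M NaCl buffer, followed by 4 M urea with 0.1% SDS, followed by PBS.
8. Elute in 95% formamide, 10 mM EDTA and 1.5 mM biotin, heating for 5 minutes at 50°C and 5 minutes at 90°C. Purify once more.
9. Prepare and sequence the libraries, and identify transcripts enriched in the labeled captures relative to the inputs and no-peroxide samples.

Go ahead with your existing line, 0.5 mM biotin-phenol and the one-minute pulse for all three replicates.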